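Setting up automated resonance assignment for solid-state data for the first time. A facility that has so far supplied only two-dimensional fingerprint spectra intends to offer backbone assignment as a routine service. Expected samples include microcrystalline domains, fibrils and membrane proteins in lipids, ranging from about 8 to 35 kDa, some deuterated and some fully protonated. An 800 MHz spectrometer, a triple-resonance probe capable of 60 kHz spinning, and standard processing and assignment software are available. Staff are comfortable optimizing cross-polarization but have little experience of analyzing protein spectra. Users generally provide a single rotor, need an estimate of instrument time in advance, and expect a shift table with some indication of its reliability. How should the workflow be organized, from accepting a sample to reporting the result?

I would run a staged service, committing to full acquisition only after a screening day. Rehearse on microcrystalline GB1 or SH3, and have an experienced assigner review your first projects.

- At acceptance, obtain the sequence, labeling, back-exchange, buffer and temperature limits. Require 13C/15N labeling and a compatible, sealed rotor, typically 1.3 mm with 2 to 3 mg of sample, and weigh it.
- Screen with hNH, a carbon spectrum, coherence lifetimes and first increments of the 3Ds, allowing for frictional heating of 30 K or more. Proceed if lines are resolved and the weakest experiment is affordable, and quote from that measured sensitivity. Otherwise, recommend a new preparation.
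- For deuterated, back-exchanged samples, record hCANH, hCAcoNH, hCONH, hCOcaNH, hcaCBcaNH and hcaCBcacoNH at 60 kHz. Budget roughly one week for small domains and two to four for larger proteins.
- For deuterated membrane proteins near 30 kDa, quote for an extra linking pair from the outset, since overlapping amides and similar carbon shifts can leave most residues unassigned despite sharp lines. Use 4D hCOCANH and hcoCACONH if trials show enough signal, or link through nitrogen with 3D hNcacoNH and hNcocaNH.
- For protonated samples, proton lines at 60 kHz are usually adequate only for small, well-ordered proteins. Otherwise use carbon-detected NCACX, NCOCX and CANCO, which can take weeks in this rotor, or refer users to a facility with 100 kHz spinning.
- Between experiments, repeat the fingerprint and water spectrum, correct field drift, and stop if the sample changes.
- For analysis, reference to DSS, align the spectra and inspect the picked peaks. Run FLYA or an equivalent about 20 times, starting with tolerances near 0.05 ppm for protons and 0.4 ppm for carbon and nitrogen, then verify and extend links in strip plots.
- Report each shift as secure, tentative or unassigned, reserving secure for at least 80% consensus plus two independent sequential matches, since consensus alone can mislead. Include completeness, conditions, spectra and an NMR-STAR file.

Initially, offer routine service only for well-resolved samples below about 20 kDa. Treat larger proteins and polymorphic fibrils as collaborations that may need 4Ds or further samples, and agree beforehand that a partial assignment is a possible outcome.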